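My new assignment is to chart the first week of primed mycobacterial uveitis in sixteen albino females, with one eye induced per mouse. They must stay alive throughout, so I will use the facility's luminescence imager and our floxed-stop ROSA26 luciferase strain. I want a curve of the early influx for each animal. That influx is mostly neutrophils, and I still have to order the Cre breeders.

The words "mostly neutrophils" catch my attention, because they point toward S100A8-Cre, which cannot reliably separate the inflamed eye from its partner in live mice in this model. LysM-Cre can, with a modest peak near day 2.

I need uninjected partner eyes, baseline images and primed shams given PBS. I will scale each eye's flux to head fur and subtract the partner's value from the injected side's. My curves will show relative myeloid signal, so I must avoid labelling them as neutrophil counts. I am ordering LysM-Cre breeders.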